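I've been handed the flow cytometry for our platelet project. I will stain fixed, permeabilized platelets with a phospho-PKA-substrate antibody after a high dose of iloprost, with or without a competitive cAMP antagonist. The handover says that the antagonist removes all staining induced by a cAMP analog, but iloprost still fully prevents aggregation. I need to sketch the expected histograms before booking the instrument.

I'll draw the antagonist histogram between basal and fully stimulated. Like a blot, each platelet's fluorescence sums many PKA substrates, whereas preventing aggregation may take just one saturated pool. Intact function therefore doesn't justify drawing overlapping peaks.

I'll match the analog and iloprost doses for staining, then use median fluorescence to calculate inhibition as 1 − (rise above basal with antagonist)/(rise above basal without it). I expect a partial loss, but the evidence comes from another cell type, so I'll measure its size in a pilot.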